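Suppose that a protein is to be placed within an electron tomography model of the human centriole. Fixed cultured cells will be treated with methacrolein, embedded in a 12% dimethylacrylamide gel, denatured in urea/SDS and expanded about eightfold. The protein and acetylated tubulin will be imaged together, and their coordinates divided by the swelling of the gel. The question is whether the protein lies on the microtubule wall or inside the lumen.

An overlay requires the centriole to have expanded as much as the gel, and this depends strongly on anchoring time. With this preparation, centrioles in some cultured human cells expand most after 7–10 minutes in methacrolein. They end up about 15% smaller after 20 minutes and a third smaller after 3 hours. A wall protein could therefore be mapped into the model's lumen.

Anchor before gelation, as a separate step, in 0.1% (v/v) methacrolein at 37 °C for a closely timed 8 minutes. Urea/SDS still leaves a shortfall of roughly 12%, so denature instead for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8.

Check the scale before fitting. Measure the distal acetylated-tubulin ring in about 20 end-on centrioles, and divide by that gel's expansion factor. The reference from fourfold ultrastructure expansion microscopy is about 193 nm. If your value disagrees, examine the denaturation and gel recipe. Build the overlay from briefly anchored gels that reproduce this diameter.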